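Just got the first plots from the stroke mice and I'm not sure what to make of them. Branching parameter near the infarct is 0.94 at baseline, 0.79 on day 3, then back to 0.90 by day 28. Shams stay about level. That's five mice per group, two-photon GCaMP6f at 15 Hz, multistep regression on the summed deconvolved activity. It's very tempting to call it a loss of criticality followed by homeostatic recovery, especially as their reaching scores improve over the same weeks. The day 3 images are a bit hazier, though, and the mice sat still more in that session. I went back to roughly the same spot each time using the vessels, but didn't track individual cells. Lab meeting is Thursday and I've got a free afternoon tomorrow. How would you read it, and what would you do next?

I'd read it as a promising dip and partial recovery, but I wouldn't call it criticality or homeostasis yet. At one frame per bin, your values correspond to timescales of about 1.1, 0.3 and 0.6 seconds, so day 28 is still well short of baseline. The stillness worries me most, because movement and arousal add slow shared activity that raises m. Haze comes next, as noisier deconvolution can bias the fit, and you may have detected fewer cells. Even multistep regression can underestimate m when a small, fixed set of cells is summed into imaging frames, particularly below roughly 100 cells. A real change is also plausible, since peri-infarct cortex is often suppressed early on.

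Tomorrow, first plot each mouse separately and inspect its slope against lag curves, checking that the day 3 fits are decent and no single animal drives the dip. Then refit using only still periods, with equal total duration across sessions. Use continuous stretches of at least 20 to 30 seconds as separate trials, so you don't create false joins. If you have no movement record, frame displacement from registration is a rough proxy.

Next, degrade the baseline data to resemble day 3. The number of cells needed varies, so plot m against count using random subsets, and compare all sessions at one count where the curves level off. If day 3 is still rising at its full count, treat 0.79 as a probable underestimate. At the matched count, add noise to the baseline fluorescence until signal quality is similar, and rerun the deconvolution and fit. If either state matching or degradation removes most of the gap, you have a likely explanation. If it survives both, the case for a network change is much stronger, although added noise doesn't capture all the effects of haze. Plot event rates and active cell counts alongside, and skip cell tracking for now, as this population measure doesn't require it.

On Thursday, show individual trajectories against shams with those two controls, treating mice as the replicates. If the dip holds, I'd say that peri-infarct activity appears less persistent at day 3 and partly recovers by day 28. Show reaching as a parallel observation, since both could improve with time independently. For the next cohort, record running and pupil size, add days 7 and 14, and consider electrophysiology in a few mice to bypass the haze.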